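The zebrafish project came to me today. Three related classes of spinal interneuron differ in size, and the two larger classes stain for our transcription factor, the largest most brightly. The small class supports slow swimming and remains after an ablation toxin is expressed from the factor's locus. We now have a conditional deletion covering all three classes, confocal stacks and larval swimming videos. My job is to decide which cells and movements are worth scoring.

I need to include the small class. Escaping ablation only puts its expression below a killing threshold, and it might rely on that low amount. I will quantify transcript per cell by fluorescent hybridization, subtract background and check against mutants.

If it expresses the factor, I predict it will shrink along with the larger classes. Slow swimming could persist but deteriorate, so I will score bout regularity as well as occurrence. This extrapolates from limited mouse evidence and needs a pilot. Blaming any swimming defect on these cells would require deletion confined to them.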